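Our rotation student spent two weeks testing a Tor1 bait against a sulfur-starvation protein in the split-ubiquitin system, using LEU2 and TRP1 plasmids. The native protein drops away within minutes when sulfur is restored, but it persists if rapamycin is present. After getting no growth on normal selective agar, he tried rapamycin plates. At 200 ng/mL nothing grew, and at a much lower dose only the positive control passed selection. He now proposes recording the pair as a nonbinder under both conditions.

None of these plates is known to have offered both a stable prey and growing cells. The normal agar supplied the nutrient that triggers loss of the protein. The high rapamycin dose stopped division. The low dose left enough TORC1 activity for growth, and quite possibly enough to condemn the prey. Rapamycin also acts on his bait, so further titration is an unpromising use of his time.

He should leave TORC1 active and inhibit the proteasome, the likely destination of the marked protein. The same reporter strain can grow under this treatment.

1. He should make a 15 mM stock of MG-132 by dissolving 7.1 mg per mL of DMSO.
2. He needs synthetic dextrose −Leu/−Trp agar as a growth reference, plus one version also lacking histidine and another also lacking adenine. Omitting both at once can conceal weak binding.
3. After autoclaving and cooling to roughly 55°C, each liter receives 5 mL of stock and 0.3 mL of 10% SDS, yielding **75 µM MG-132, 0.003% SDS and 0.5% DMSO**. The SDS is needed for drug entry.
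4. Comparison plates receive equal DMSO and SDS without inhibitor.
5. Every plate gets Tor1 paired with the candidate, a positive prey and a negative prey, serially diluted tenfold from an OD600 of 1.
6. After three days at 30°C, he can call an interaction if the candidate grows further down the series than the neighboring negative control, provided the two look alike on the growth reference.

Experience with this formulation is narrow, and its advantage over low-dose rapamycin is reasoned rather than measured. He should therefore verify prey accumulation by immunoblot before recording any negative, and ease the dose if the comparison plates show that it harms controls. It is unlikely to help if the prey goes to the vacuole, is barely expressed or is fused the wrong way round. A positive needs a separate binding or kinase assay, given how many proteins MG-132 affects.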